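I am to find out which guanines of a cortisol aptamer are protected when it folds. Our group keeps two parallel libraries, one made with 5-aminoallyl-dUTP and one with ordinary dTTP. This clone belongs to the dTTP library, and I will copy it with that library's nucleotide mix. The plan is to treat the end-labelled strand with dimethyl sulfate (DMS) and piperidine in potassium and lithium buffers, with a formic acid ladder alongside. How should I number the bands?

The numbering depends on which bases are in the strand. Enzymatically made aptamer DNA with 5-aminoallyl-dU in place of thymine is cleaved at the modified residues in both the formic acid/piperidine and DMS/piperidine reactions. Those positions look like guanines, and counting them as purines shifts every later assignment. With a clone from our modified library, I would use the sequence to mark them separately and call protection only at true guanines.

This clone, though, comes from the dTTP library and will be copied with dTTP. It contains no aminoallyl-dU, so the ordinary reading holds. The formic acid ladder marks A and G, DMS marks mainly G, and thymines leave gaps in both.

I will make the ladder from the same labelled preparation and match its bands to the purines in the sequence, working outward from the labelled end. Then I will compare each guanine between 50 mM KCl and 50 mM LiCl. The guanines whose bands weaken in potassium go on my list as protected.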